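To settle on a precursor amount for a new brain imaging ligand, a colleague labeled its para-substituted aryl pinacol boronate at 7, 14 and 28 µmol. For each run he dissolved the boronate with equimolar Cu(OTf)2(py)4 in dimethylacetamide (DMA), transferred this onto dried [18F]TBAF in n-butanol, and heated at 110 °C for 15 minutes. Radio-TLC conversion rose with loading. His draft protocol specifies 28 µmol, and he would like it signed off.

A loading curve arises from both the amount of precursor and the way each reaction was assembled. In all of these vials, copper met the boronate before it met fluoride. That order can cost about half the conversion at low loading, and extra precursor partly makes up the loss, so the curve may overstate what the ligand needs.

I would hold the draft and return to 7 µmol. Take up the dried fluoride in 200 µL n-butanol, add about 4.9 mg of copper complex in 100 µL DMA, and stir for 5 minutes at room temperature. Only then add the boronate in 300 µL DMA and heat as before. A copper–fluoride complex is thought to form during the wait and ease transmetalation, although this is unproven.

Because the benefit has little testing behind it, compare both orders in replicate. Then rebuild the curve with the stir included, changing boronate and copper together, and specify the smallest amount that meets the conversion target.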